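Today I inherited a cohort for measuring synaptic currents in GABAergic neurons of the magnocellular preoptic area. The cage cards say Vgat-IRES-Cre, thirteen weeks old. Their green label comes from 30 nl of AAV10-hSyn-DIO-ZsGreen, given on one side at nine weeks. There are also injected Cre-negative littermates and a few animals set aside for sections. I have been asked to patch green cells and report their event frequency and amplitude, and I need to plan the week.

A cell turns green when Cre switches on the reporter, so what I see depends on how long the reporter has been available. In a cross, it is there from conception and preserves developmental expression. That is why I would distrust a Vgat cross here, since it can mark most basal forebrain cholinergic neurons too. I would worry less about a ChAT cross, which is usually about as specific as virus, provided ChAT staining backs up whichever is used.

These mice first received their reporter at nine weeks. Earlier Cre activity had nothing to switch on, and I expect only a few percent of cholinergic cells to be labeled. The volume was right and the four weeks of expression have passed. I can patch green cells as requested, with the ordinary checks.

1. I will copy the coordinates and titer from the surgery log, expecting a few times 10^12 genome copies per ml, and confirm placement in sections.
2. I will look at the Cre-negative littermates, which should have essentially no green cells. Leak would call for a lower titer or another batch.
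3. I will run Vgat in situ hybridization and divide double-positive cells by all green cells in the recording area, hoping for 95% or better. I will also stain for ChAT. Labs do not all get the same labeling, so I want to see ours.
4. Once those pass, I will make 250 µm coronal slices in cold NMDG solution and record away from the needle track. Patchy coverage is fine, as I need only a handful of cells per mouse.
5. I will put biocytin in the pipette so that I can confirm each cell afterward.

If we later add chemogenetic receptors, I will label the controls by virus as well. For now, I can section the spare animals and book the rig.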